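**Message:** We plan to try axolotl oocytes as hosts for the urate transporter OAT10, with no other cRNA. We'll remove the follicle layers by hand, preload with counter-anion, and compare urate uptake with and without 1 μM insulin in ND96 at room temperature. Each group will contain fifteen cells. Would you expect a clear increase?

**Reply:** People often worry about collagenase preparations damaging surface receptors, but manual defolliculation spares you that.

What catches my attention is that you need a resident receptor to perform well in a general-purpose saline. Cells can look perfectly healthy in a solution that mutes their response to a hormone, and the silence then gets blamed on the protein under test.

For Xenopus oocytes, the troublesome ingredient is known to be potassium. Even ND96's 2 mM can hide severalfold stimulation of urate uptake, probably by limiting insulin signalling. I don't know that axolotl oocytes behave likewise, but I suspect you will see a small increase or none, and might abandon a usable host.

To find out, put half the cells in isotonic K⁺-free medium for both a 30-minute insulin pretreatment and the uptake. Use 98 mM NaCl, 1.8 mM CaCl₂, 1 mM MgCl₂ and 5 mM HEPES at pH 7.4. Leave the rest in ND96, and give both sets untreated and water-injected controls. Xenopus oocytes expressing OAT10 in the K⁺-free medium would provide a positive control. If my suspicion is right, the axolotl response should grow without K⁺. Judge it by the extra urate taken up as well as the ratio, because the baseline may change between buffers.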